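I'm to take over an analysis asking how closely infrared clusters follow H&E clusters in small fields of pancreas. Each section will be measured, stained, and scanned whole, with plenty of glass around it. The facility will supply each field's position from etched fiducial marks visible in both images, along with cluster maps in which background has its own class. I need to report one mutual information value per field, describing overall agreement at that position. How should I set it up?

Small infrared fields, a whole slide, and mutual information remind me of the trouble that comes with searching. When the score is used to choose among placements, its maximum tends to fall in a large background area, and giving background a class does not prevent that. For such a job I would consider penalizing tissue paired with glass.

But these positions come from the etched marks. The score is evaluated once per field and never moves anything. Whatever value some distant patch of glass might produce, it doesn't enter my calculation. Ordinary mutual information is the quantity requested, and it describes the association between the two sets of labels where they really overlap.

I'll apply the supplied transform, put both label maps on one pixel grid, and count each pair of labels within the field. Dividing by the pixel count gives p(i,j), and the row and column sums give p(i) and p(j). Then I'll calculate Σ p(i,j)·log₂[p(i,j)/(p(i)p(j))] over the occupied cells and report each field's value in bits.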